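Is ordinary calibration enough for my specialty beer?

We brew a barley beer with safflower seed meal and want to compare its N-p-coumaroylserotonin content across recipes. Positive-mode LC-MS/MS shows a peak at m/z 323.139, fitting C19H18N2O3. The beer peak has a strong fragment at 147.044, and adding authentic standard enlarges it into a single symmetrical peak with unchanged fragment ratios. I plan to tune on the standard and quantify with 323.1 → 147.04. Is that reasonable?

Yes, go ahead. Tuning on a purchased compound fails when the sample actually holds an isomer with different fragments. That can happen at this mass in beer from Fusarium culmorum-infected malt, where a feature may rise with serotonin and look broadly like coumaroylserotonin, yet elute separately and give cinnamoyl at 131.050. Its extra oxygen is on the amine half, so a coumaroyl transition can miss it.

Your beer's own peak already gives coumaroyl at 147.044. Subtracting that from 323.139 leaves 176.095, as expected for serotonin, and the spike agrees in both retention and fragment ratios. The usual assignment is therefore the right one to work with.

Optimize collision energy on the standard, use 323.1 → 147.04 as the quantifier, and choose a second fragment shared by the standard and the beer as a qualifier. Prepare matrix-matched calibrants or use standard addition, since recipes may suppress ionization differently. Run your normal blanks and recovery checks, and report the concentrations as N-p-coumaroylserotonin.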